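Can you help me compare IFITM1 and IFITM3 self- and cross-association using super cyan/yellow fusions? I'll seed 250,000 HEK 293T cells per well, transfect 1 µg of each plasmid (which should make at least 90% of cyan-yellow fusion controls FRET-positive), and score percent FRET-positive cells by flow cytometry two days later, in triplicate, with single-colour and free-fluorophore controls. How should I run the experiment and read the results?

The comparison assumes that the controls and the IFITM pairs differ only in association. The tandem, however, carries a linked acceptor for every donor, so it transfers energy at almost any expression level. Its 90% positivity shows that detection works, but does not establish a suitable dose or prove that the IFITM pairs will saturate.

The ceiling risk comes from the score itself. Once most cells clear the gate, stronger transfer adds almost no positives, so pairs differing severalfold in FRET could both score around 80 to 90%. This requires only that the weaker pair exceed the threshold in most double-positive cells. With 2 µg of DNA on 250,000 cells and two days of expression, that is likely for at least the self-pairs.

The negative control makes this more likely. Free fluorophores occupy a volume, whereas IFITMs crowd into membranes and can transfer energy without binding. Subtracting the free-fluorophore background does not remove this contribution. Nor does it cancel between pairs, because IFITM1 favours the plasma membrane and IFITM3 the endosomes, giving different local densities and incomplete overlap in the mixed pair.

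As planned, the likeliest result is high, compressed percentages that cannot rank association. A better experiment titrates each plasmid from roughly 30 ng to 1 µg, holding total DNA constant with empty vector, and includes both tag orientations and unrelated membrane controls matched to each compartment. After single-colour compensation, median donor-normalized FRET should be compared within matched donor and acceptor intensity bins, with percent positive kept as a secondary measure. Signal above the membrane controls at low expression supports association. Equal percentages near the plateau do not show equal binding, and a lower mixed-pair signal needs imaging to distinguish weaker association from separate locations.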